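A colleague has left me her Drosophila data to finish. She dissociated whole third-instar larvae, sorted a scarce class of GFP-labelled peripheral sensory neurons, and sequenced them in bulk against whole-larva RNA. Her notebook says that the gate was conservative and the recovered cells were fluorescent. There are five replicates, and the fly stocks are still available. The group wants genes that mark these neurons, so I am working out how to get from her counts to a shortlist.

I should establish which tissue each top gene comes from, then let known neuronal markers decide how far down I look. Simply taking the largest ratios could give me markers of gut or salivary gland. Cells from other organs may autofluoresce or weakly express the driver, so neither her visual check nor five replicates excludes them. I am extrapolating from the pancreatic risk in fish larvae and must check whether it applies here.

The arithmetic does carry over. An exclusive transcript has a ratio near (s·x + b)/(r·x + b), where s and r are its cell type's fractions of sorted and reference RNA, x is its level in those cells, and b is the pseudocount. A huge x makes b irrelevant. If some secretory cell supplied 6% of the sorted RNA and 0.5% of the reference, its products would approach twelvefold, while a scarce neuronal transcript might barely move.

With the existing counts, I will look for blocks such as midgut trypsins and Jonah proteases, or salivary glue genes. I will flag those and anything varying in step with them across replicates. Next I will locate genes already known to be restricted to these neurons. If they lie hundreds of places down, that whole interval is my search space. Genes shared with the central nervous system may show little enrichment despite being expressed.

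Candidates from throughout the interval then need in situ hybridization in undissociated larval tissue, because qPCR of her RNA would inherit any stray cells. I expect substantial losses, and I will examine stress-like candidates before rejecting them.

If we sort again, I will add two sensible but untested precautions. I will divide the gate's positive rate in reporter-negative siblings by that in labelled larvae, and narrow the gate if this autofluorescent share is appreciable. I will also image the internal organs for GFP and assay a pilot sort for digestive protease transcripts. If they are enriched, we will remove the viscera or sort on two labels.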